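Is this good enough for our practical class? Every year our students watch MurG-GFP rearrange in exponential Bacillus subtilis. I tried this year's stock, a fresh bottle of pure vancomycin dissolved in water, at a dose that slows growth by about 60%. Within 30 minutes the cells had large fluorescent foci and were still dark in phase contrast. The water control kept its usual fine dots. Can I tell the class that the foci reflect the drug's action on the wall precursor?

Yes, you can go ahead with that explanation.

Large MurG foci are ambiguous when the treatment might depolarize the membrane. Valinomycin, for example, clusters the fluid domains that MurG occupies, so it produces large foci while wall synthesis continues. With an uncharacterized compound, you would have to examine the remaining small foci and cytosolic signal, then test membrane potential and MreB movement before naming a mechanism.

Your bottle, however, contains pure vancomycin. It is already known to bind lipid II, and it is not an ionophore or a pore former. Your cells are intact, and the water control shows that handling did not cause the change. There is no competing depolarizing agent to rule out, so you do not need extra assays for this demonstration.

Use the same dose, treat at an OD600 near 0.3, and have students compare treated and control cells at 10 and 30 minutes. Tell them that vancomycin binds lipid II and that MurG redistributes in response, although the exact route from binding to foci is still inferred.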